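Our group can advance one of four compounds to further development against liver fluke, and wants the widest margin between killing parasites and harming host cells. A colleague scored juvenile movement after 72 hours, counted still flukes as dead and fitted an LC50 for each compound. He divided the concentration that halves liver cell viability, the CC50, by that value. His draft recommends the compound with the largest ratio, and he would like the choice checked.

The ranking cannot yet be approved, because its denominator measures loss of movement. Juveniles can remain motionless but alive for days at about a thousand times a motility IC50. A strong paralysing agent could therefore have its margin inflated by orders of magnitude, while a weaker inhibitor that really kills is dropped. Evidence on the size of this gap is thin, so it must be measured for each compound.

1. Relabel the existing values as motility inhibition, and mark survival and the killing margin "not determined".
2. Repeat the 72-hour exposures in replicate, extending the doses well beyond those that stop movement, as solubility allows. Include solvent controls and 40 µM triclabendazole on a susceptible strain as a killing control.
3. Read movement against solvent controls at the same time point, since control activity changes during culture.
4. Immediately wash those flukes three times using phosphate-buffered saline at 37°C.
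5. Stain with fluorescein diacetate at 0.5 µg/mL plus propidium iodide at 4 µg/mL for 20 minutes, at 37°C and protected from light. Image both channels.
6. Accept the run only if solvent controls stain green and killing controls stain red.
7. Classify green without red as viable and red without green as dead. List ambiguous flukes separately, and report 100 × viable / examined with counts and replicates for each dose.
8. Fit the LC50 to stain-confirmed deaths, then rank by CC50 / LC50 with its uncertainty. If fewer than half die at the top dose, report the LC50 as above that dose and the margin as below CC50 / top dose.

A compound that only immobilises may still be useful, but it should not advance as a flukicide on this evidence. Green staining does not establish recovery, so test that by washing out the drug and continuing culture. Activity against adults will need its own validation.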